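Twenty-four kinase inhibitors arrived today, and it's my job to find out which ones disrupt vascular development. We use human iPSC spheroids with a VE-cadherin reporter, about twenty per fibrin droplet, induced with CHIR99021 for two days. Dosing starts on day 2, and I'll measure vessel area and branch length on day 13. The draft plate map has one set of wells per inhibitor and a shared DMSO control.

That map needs doubling. With VEGF and FGF2, I expect outward sprouts. Without them, I expect about as much network, assembled from inside the spheroids. Lookalike controls won't make the media interchangeable, since an inhibitor could erase vessels in just one, and an intermediate dose needn't capture both responses.

I'll pair basal wells with wells given 50 ng/mL VEGF plus 20 ng/mL FGF2, normalize each to its own DMSO control, and follow up hits in either. Few compounds have been examined this way, so I'll pilot 20 µM DAPT, expecting vessel loss only with supplements.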